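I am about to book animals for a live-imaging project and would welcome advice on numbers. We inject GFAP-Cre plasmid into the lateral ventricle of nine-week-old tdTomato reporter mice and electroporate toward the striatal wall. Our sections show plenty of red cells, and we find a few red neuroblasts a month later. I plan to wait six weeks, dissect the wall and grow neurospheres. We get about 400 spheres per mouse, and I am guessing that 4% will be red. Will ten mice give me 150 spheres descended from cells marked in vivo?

Switch your labeling to tamoxifen induction in GFAP-CreERT2 reporter mice before you book anything. With electroporation, expect approximately zero red spheres from those ten animals, although total yield will look normal.

The likely reason is that plasmid in the ventricle reaches mainly the ependymal layer. Most labeled cells express FoxJ1, and few resemble B1 astrocytes. A GFAP promoter cannot act in a cell that never received the DNA, and waiting even eight weeks does not help. Your red neuroblasts are no guarantee, because this surface population makes a few neurons without supplying spheres.

1. Pilot about three tamoxifen-treated GFAP-CreERT2;tdTomato mice. Bear in mind that deeper astrocytes will also recombine.

2. Run about three electroporated mice alongside them if you want to check your own setup, since the evidence rests on small groups and one protocol in young adults. Section parallel animals to confirm delivery. The tamoxifen group serves as your positive control.

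3. Fix a sphere size threshold before scoring, and tally smaller objects separately. Electroporated cells form red clusters that stall at 5-10 cells. These appear within a week, peak at around two weeks and are nearly gone by four, so they are easily mistaken for young spheres.

4. Passage apparent positives to verify self-renewal. The stalled clusters will disappear, and longer feeding, FGF2 or LIF will not rescue them.

5. Calculate p as red full-sized spheres divided by all full-sized spheres for each method. You then need 150 / (p × 400) mice, rounded up.

6. If none of N spheres is red, take 3/N as the approximate 95% upper bound on p, ignoring variation between animals. Drop that method instead of adding mice.

Book the main cohort using the fraction you measure in the tamoxifen pilot.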